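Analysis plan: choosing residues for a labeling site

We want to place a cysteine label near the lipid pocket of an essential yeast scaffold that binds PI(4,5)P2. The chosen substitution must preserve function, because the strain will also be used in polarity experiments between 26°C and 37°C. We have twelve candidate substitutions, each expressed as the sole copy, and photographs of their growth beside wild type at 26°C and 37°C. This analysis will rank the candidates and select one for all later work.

First, obtain growth data at intermediate temperatures for all twelve candidates, including any that look healthy in both photographs. Pocket mutants can fail at 35°C and recover at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weaker binding. Ranking on the existing plates could commit the project to a defective protein.

We will spot serial dilutions beside wild type at 26, 30, 35, and 37°C, using verified incubators, and score after two days. Any recovery with warming will be repeated and retained if it reproduces.

Each candidate will be ranked by its worst growth relative to wild type across the four temperatures. We will not average, since three good plates could conceal one failure. Only candidates resembling wild type on all four will qualify. Those with incomplete data will be listed as unresolved, with the untested temperatures stated.

The winner will be profiled again in its final construct, because truncation or dosage can change the pattern. Evidence for reversal is limited to a few related alleles, so we assume no particular frequency among our candidates.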